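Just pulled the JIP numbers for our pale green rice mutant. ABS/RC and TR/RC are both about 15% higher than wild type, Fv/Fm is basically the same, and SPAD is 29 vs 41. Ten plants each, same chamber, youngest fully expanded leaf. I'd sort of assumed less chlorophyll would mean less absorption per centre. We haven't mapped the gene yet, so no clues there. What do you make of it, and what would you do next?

My best bet is that much of the 15% is optical. ABS/RC isn't measured absorption: it is TR/RC divided by Fv/Fm, and TR/RC comes from the initial speed of the fluorescence rise, so your two increases are one observation. Chloroplasts in a pale leaf shade each other less, so centres receive more of the flash and close faster, even with unchanged antennae.

The other good possibility is that the mutant has lost proportionally more reaction centres than antenna. Either way, normal Fv/Fm suggests the remaining centres work well.

I'd go in this order:

1. Extract chlorophyll from a known leaf area in buffered 80% acetone. A higher a/b ratio than wild type suggests less antenna, and an unchanged ratio suggests a general loss, both favouring optics. A lower ratio supports more antenna per centre.
2. Plot TR/RC against SPAD, adding wild type leaves of varying greenness. A shared trend supports optics, provided the paler leaves aren't senescent. If the mutant sits above it, overlay the traces normalised from 50 to 300 µs. A less sigmoidal rise may mean less energy sharing between PSII units (connectivity), which also raises both calculated fluxes.
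3. If antenna size matters to your story, blot Lhcb1 or Lhcb2 against D1, or compare fluorescence induction with DCMU in dilute thylakoids at equal chlorophyll, which largely removes self-shading.

For now, report it as higher apparent absorption per centre. Keep the pigment data for mapping, since very little chlorophyll b would make chlorophyllide a oxygenase an obvious candidate.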